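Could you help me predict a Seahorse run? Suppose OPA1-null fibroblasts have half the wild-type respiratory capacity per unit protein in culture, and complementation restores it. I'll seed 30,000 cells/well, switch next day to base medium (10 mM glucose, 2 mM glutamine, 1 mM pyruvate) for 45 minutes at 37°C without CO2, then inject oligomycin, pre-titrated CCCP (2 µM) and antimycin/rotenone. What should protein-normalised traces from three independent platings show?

Oxygen consumption after CCCP reports respiratory capacity, so the difference in culture should carry over unless the assay itself changes the cells. Starvation-induced hyperfusion is worth a thought, since only cells with OPA1 could respond that way. However, your medium supplies ample glucose, glutamine and pyruvate, and 45 minutes without CO2 is routine equilibration in bicarbonate-free medium. These cells are well fed, and any small change in mitochondrial shape is very unlikely to create or erase a twofold gap. Titrating the CCCP guards against underestimating the maximum, and protein normalisation accounts for uneven overnight growth.

All three lines should fall after oligomycin, rise with CCCP and drop to a low non-mitochondrial floor after antimycin/rotenone. Basal and ATP-linked respiration will probably be lower in the nulls, though not necessarily by half, because resting cells run below capacity. With the floor subtracted, expect the nulls to reach about half the wild-type maximal rate across your three platings, with reduced spare capacity, while the complemented cells track close to wild type.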